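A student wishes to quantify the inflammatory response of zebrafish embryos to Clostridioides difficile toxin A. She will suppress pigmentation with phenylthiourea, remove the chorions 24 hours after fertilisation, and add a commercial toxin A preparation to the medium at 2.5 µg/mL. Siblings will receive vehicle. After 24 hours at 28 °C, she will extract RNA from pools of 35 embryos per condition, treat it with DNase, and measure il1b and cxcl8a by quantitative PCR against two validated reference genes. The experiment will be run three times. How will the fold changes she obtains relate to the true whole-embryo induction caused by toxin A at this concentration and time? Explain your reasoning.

Let's start with what is in the dish. Toxin A is about 308 kDa, so 2.5 µg/mL is roughly 8 nM. In a few millilitres, we have around 10¹³ molecules, against only some microlitres of embryo, so uptake is unlikely to exhaust the supply. The chorions are gone, and although skin limits entry and some toxin may decay over a day at 28 °C, those effects are part of the exposure we want to measure.

Could contaminating lipopolysaccharide supply the signal? C. difficile makes none, but a recombinant host or handling could introduce some. Even a generous 1% by mass gives us 25 ng/mL. Zebrafish embryos are quite insensitive to it, and immersion typically needs tens of micrograms per millilitre to cause strong inflammation. We are roughly a thousandfold short, so we can set that aside.

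Now we compare time and scale. Cytokine transcripts can rise and fall within hours, and a strong local response is diluted by unresponsive tissue. That would matter if we wanted the peak or the induction in one tissue, but we want the whole embryo at 24 hours of exposure. Phenylthiourea and dechorionation are shared with the siblings, 35 embryos provide micrograms of RNA, and DNase and validated references take care of genomic background and normalisation.

We should therefore expect her fold changes to track the true whole-embryo induction at this concentration and time, within ordinary biological and PCR variation, with no substantial systematic bias. A value near one would mean little induction at that time point.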